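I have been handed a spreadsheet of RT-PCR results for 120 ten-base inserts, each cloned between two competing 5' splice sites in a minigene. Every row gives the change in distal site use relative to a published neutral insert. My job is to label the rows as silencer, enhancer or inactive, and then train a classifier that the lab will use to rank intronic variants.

Each number arises by subtracting one insert's splicing from another's, so every label inherits the reference's activity. An insert chosen for lacking exonic motifs can still carry an intronic element that suppresses the intron-proximal site. My classifier would then learn real silencers as inactive and inert sequences as enhancers.

Before labeling, I will screen the reference and its junctions against conserved intronic motifs too. Screening misses some active sequences, so I also need six to nine unrelated, screened, length-matched controls measured. I will recompute every change from their mean, excluding and reporting only controls whose shift a motif predicts.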